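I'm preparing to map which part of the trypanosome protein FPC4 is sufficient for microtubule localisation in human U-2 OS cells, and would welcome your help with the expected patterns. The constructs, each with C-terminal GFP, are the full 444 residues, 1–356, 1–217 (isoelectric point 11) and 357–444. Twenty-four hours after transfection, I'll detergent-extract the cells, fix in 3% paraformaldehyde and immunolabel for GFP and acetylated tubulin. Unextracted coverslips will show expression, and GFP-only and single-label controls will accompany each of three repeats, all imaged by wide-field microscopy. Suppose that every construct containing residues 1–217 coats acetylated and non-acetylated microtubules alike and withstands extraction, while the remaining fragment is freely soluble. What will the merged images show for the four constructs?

Extraction removes soluble protein, so the remaining GFP signal reports what is attached to the cytoskeleton. Three of your constructs contain residues 1–217 and will stay. That region's strong positive charge might suggest mere electrostatic sticking to acidic tubulin tails, but this concerns how it binds and would not alter the pattern or its sufficiency for localisation.

Your tubulin antibody sees only acetylated microtubules, a subset that is usually curvier and concentrated near the nucleus, whereas FPC4 will coat the whole network. Overlap will therefore be partial, even with all the GFP on microtubules.

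With GFP displayed in green and acetylated tubulin in red, full-length FPC4, 1–356 and 1–217 will each give a green filament network, with yellow stretches where microtubules are acetylated and green-only filaments elsewhere, especially towards the periphery. Untransfected neighbours will show only red. The 357–444 fragment will wash out like GFP alone, leaving red filaments with no green above background, although its unextracted coverslips will show diffuse green fluorescence.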